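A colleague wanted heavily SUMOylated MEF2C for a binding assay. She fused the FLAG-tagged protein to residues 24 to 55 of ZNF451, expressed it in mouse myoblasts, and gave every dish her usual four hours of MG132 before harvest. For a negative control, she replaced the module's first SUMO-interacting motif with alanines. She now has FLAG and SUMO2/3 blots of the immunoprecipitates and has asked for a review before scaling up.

The SUMO2/3 on these blots comes from a limited free pool shared by the whole cell. Proteasome inhibition traps SUMO2/3 on other proteins, which probably explains why it can reduce modification driven by this module. Her pretreatment may therefore be costing her the very material she wants.

She should prepare the next batch without MG132, lysing cold with 20 mM N-ethylmaleimide to preserve conjugates. Findings differ between labs, and myoblasts may behave differently, so she should keep a treated dish alongside in each replicate. For each immunoprecipitate, she should divide the SUMO2/3 signal by the FLAG signal, then measure total fusion and free SUMO2/3 in the lysate. If the drug lowers both the ratio and free SUMO while total fusion holds steady, depletion is likely, provided conjugates have not moved into the pellet. MG132 belongs in the large preparation only if it clearly improves her signal.

Her control also needs rebuilding with both SUMO-interacting motifs mutated. A single mutant can remain active in cells, putting modified MEF2C on both sides of her binding comparison.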